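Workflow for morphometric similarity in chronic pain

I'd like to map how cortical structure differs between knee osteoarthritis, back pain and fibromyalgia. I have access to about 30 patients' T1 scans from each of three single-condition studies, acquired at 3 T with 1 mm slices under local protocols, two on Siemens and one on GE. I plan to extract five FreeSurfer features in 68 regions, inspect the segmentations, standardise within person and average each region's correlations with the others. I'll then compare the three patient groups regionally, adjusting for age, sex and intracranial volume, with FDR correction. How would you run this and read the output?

Each diagnosis comes from its own study, so condition coincides completely with scanner, protocol and recruitment. Matching field strength and slice thickness does not match tissue contrast or distortion, even between two Siemens protocols.

Standardising within person removes uniform offsets and scaling in each feature, but acquisition affects thickness, volume and curvature differently across regions. Those patterns pass into the correlations, even with acceptable segmentations. Regional thickness biases of roughly 0.1 mm are plausible, rivalling or exceeding likely differences between pain conditions. Age, sex and intracranial volume adjustment cannot remove them, and FDR correction will pass systematic scanner effects as discoveries. A site covariate would be collinear with diagnosis, while ComBat would remove both effects together.

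As planned, significant regions would show differences between datasets that cannot be attributed to pain condition. The remedy is to obtain healthy controls scanned under each study's protocol, process everyone identically, and fit study, patient status and their interaction alongside the covariates. The interaction, FDR-corrected across 68 regions, tests whether patient-minus-control differences vary between conditions, although power will be modest. Without such controls, travelling subjects or common-protocol rescanning, the analysis should be limited to within-study questions, such as associations with pain severity.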